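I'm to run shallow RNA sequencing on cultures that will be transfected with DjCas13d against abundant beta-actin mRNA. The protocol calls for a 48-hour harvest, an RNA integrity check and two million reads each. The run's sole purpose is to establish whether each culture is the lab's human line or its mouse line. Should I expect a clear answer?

The depth sounds low, but two million reads is ample for telling species apart.

I do notice that we'd be trusting one indirect sign, which can miss activity that doesn't produce it. Gut bacteria can persist in mice whose faeces test negative. Here, DjCas13d activated by plentiful actin RNA could shift hundreds of genes while ribosomal RNA looks untouched. Labs differ on this, so for an expression study I'd check with an untargeted reporter and choose hfCas13d, which usually knocks down as well with fewer changes.

But that artifact alters how many copies of each transcript I count. It can't turn human sequence into mouse sequence, and thousands of genes will carry the distinction. I'll keep DjCas13d, run the protocol unchanged and map the reads against both genomes, expecting a clear assignment for every culture.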